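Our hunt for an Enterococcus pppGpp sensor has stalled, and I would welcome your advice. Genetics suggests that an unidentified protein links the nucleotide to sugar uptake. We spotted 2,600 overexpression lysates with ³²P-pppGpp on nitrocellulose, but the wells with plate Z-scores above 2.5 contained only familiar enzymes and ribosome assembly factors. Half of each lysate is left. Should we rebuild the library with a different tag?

First, put all 2,600 leftovers through the same assay with 100 µM unlabeled GTP added. Your sensor may already be binding, but scoring poorly against proteins that take up pppGpp at their GTP sites. Occupying those sites can expose selective binders, provided you include the wells that failed originally.

Recalculate Z within each new plate and add everything above 2.5 to your existing list. Keep earlier hits that disappear, as they probably bind both nucleotides. There is little evidence on how often this uncovers a target, so check each newcomer's raw signal and measure its affinity after purification.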